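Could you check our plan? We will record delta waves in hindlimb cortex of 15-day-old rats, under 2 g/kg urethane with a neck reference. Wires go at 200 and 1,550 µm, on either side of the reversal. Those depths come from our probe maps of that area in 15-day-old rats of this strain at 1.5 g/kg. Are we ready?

The higher dose needn't trouble you, since that increase leaves the juvenile profile's shape unchanged.

You are reusing a calibration, which goes wrong when subjects differ from its source in a relevant way. Marble-burying baselines from ordinary mice, for instance, badly overpredict digging by mothers with their pups. Likewise, the adult reversal at 400 µm misleads in two-week-old rats, whose immature middle-layer currents leave it at 750–900 µm.

But your maps came from pups of the same age, so no adult assumption has entered. Go ahead with both depths, measured from the pia. Expect positive waves at 200 µm and negative waves at 1,550 µm, in layer VI.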